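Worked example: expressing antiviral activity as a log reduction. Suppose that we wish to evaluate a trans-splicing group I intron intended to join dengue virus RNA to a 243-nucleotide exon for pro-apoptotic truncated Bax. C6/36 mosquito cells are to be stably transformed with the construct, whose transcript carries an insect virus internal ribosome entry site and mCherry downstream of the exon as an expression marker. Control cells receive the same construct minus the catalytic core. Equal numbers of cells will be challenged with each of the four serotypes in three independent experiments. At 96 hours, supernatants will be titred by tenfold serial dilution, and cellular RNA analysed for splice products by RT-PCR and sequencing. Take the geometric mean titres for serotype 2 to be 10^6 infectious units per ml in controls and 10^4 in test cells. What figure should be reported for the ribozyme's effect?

Endpoint titration was developed for freely suspended virus. It assumes that infectious units dilute independently and that nothing else in the sample affects the indicator cells near the endpoint. Dengue in clarified culture supernatant meets those conditions. The ribozyme and truncated Bax act inside the producer cells, and any released material is diluted roughly a thousandfold or more near the endpoint, so interference is unlikely.

The comparison also assumes similarly healthy cultures before challenge. Unspliced transcript could conceivably yield some Bax, but the ribosome entry site lies downstream of that exon and drives mCherry, and the control carries the same arrangement. Background toxicity would have to be severe and confined to the test line to explain a hundredfold difference. Death triggered by splicing after infection is part of the intended effect. Because the control retains the targeting sequence, antisense inhibition is also largely accounted for.

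The reduction is log10(10^6) − log10(10^4) = 2. The figure to report is a 2 log10 reduction (100-fold, or 99%) in infectious serotype 2 yield at 96 hours relative to the catalytically inactive control, with an interval calculated from the three experiments' log differences. The other serotypes need their own figures.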